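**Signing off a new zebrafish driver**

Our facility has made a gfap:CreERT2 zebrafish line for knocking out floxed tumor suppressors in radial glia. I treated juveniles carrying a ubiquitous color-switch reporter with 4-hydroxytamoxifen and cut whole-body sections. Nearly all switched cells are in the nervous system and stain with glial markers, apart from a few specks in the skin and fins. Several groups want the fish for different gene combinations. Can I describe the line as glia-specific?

**Best answer**

Check the vessels first. Knowing that most switched cells are glia says little about whether a rare population elsewhere could seed tumors. In mice, a GFAP-CreER transgene can reach a small share of skin endothelium. Pten/Trp53 loss leaves that population silent, whereas additional Ptpn12 loss makes angiosarcoma almost universal. One group's uneventful cross therefore cannot clear a driver for the next group.

That knowledge comes from a single mouse line and may not carry over to fish, but you can test yours directly.

In mice you would co-stain for CD31. In fish, cross in a kdrl or fli1a endothelial reporter in a separate color, preferably nuclear. Induce at the age and dose your users intend, keeping untreated siblings. Select vessels with the switch channel hidden, including those in skin and fins, and then score each endothelial cell for switching in confocal stacks.

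Give users the switched fraction at each site. If none of N cells has switched, quote roughly 3/N as the 95% upper limit, or 0.1% for 3,000 cells. Sample several fish, because labeling can be patchy.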